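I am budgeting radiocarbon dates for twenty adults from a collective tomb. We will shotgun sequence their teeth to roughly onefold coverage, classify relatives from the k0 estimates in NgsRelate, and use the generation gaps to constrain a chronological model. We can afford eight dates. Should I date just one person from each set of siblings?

That allocation treats labels inferred from one statistic as though they were observations. Once an estimate becomes a label, its uncertainty disappears from view, and every later step inherits any mistake.

With lcMLkin on capture data, k0, the unshared fraction of the genome, can come out high enough to group parent and child with siblings, even beyond 500,000 SNPs each. The cause is unknown, so for your program and libraries this is only a suspicion. But a false sibling set would remove a generation from your model and leave an informative skeleton undated.

Choose the eight after checking all first-degree pairs. Where coverage permits, run GLIMPSE and ancIBD: parent and child should share almost the entire autosomal length, and siblings about three quarters. Then plot windowed mismatch rates, which should hold one level for parent and child and switch among three for siblings. Let one person represent a sibling set only when both checks support it, and impose no generation gap on unresolved pairs.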